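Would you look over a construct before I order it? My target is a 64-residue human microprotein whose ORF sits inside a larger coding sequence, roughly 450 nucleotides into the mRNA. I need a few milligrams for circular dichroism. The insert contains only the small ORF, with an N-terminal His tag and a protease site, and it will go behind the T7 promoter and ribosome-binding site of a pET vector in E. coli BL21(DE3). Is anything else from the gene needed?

The ORF is all you need. Omitting upstream sequence can matter in human cells, where ribosomes scan from the cap and may pass an internal ORF's start when only its Kozak context is retained. There, a native leader can help despite its extra AUGs, although the gain can fall with mRNA delivery and reverse in extracts. Your host is E. coli, whose ribosomes will be positioned directly by the vector's ribosome-binding site, so that scanning problem does not arise.

Order the insert with codons suited to E. coli, preserve the vector's spacing between the ribosome-binding site and start codon, and verify the clone. Grow a small culture to an optical density of about 0.6 at 600 nm, then induce with 0.5 mM IPTG. Compare three hours at 37 °C with overnight growth at 18 °C.

Examine uninduced, soluble, and insoluble samples on a tricine gel. Scale up the better condition, purify on nickel resin, cleave the tag, and confirm the intact mass. If recovery is poor, try a SUMO fusion, which often helps small proteins accumulate.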